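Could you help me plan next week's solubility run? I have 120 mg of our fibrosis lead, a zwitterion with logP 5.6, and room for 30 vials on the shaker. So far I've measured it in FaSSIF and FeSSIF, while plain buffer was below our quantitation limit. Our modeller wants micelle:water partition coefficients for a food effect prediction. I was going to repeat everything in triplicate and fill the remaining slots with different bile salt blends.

Give those slots to fatty acid, which probably matters more than bile salt blends. Oleic acid could remove half your fasted solubility, so your present media risk overstating fasted exposure and hiding part of the food effect. Experience here is slim, which is why you should run matched media.

1. Prepare FaSSIF with and without 0.53 mg/mL oleic acid plus 0.027 mg/mL cholesterol, at pH 6.5. Triplicates take six vials.

2. Prepare FeSSIF with and without 6.5 mg/mL oleic acid plus 0.72 mg/mL cholesterol, at pH 5, 6.5 and 7. That takes eighteen. Record final pH and plan dilutions for fivefold movement up or down.

3. Use the last six for oleic acid alone. Skip further blanks and have your modeller vary intrinsic solubility.

4. Fit S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), where B is bile salt molarity, S0 and Si are neutral and ionized aqueous solubilities, and Kn and Ki are their coefficients. Keep standard and supplemented pairs apart, because the equation cannot distinguish them. Begin with fasted pH 6.5 and fed pH 5, then check residuals throughout.

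5. Hand over both sets for fed and fasted simulations, tentatively recommending the supplemented one until fasted human exposure is available.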